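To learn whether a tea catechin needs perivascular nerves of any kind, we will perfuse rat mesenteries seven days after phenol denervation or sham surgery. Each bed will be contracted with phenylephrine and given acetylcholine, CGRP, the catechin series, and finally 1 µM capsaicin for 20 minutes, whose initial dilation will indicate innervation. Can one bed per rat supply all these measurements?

Phenol's damage to sympathetic fibres is acceptable, since your question covers all perivascular nerves.

You also use a nerve-directed drug in tissue where another system contributes to relaxation, which risks confusing the two. Capsaicin-released CGRP can nearly abolish stimulated endothelial nitric oxide within an hour, with prostanoids disguising the loss during acetylcholine testing. Your shams may well develop this deficit, but it cannot alter catechin responses already recorded. You must move your CGRP challenge after the catechin too, because applied CGRP could itself suppress nitric oxide in both groups. One bed per rat is then sufficient.

1. Establish matched tone and check acetylcholine relaxation.
2. Record the catechin series and wash out.
3. Finish with CGRP and capsaicin, confirming that denervated beds dilate only to CGRP.
4. Compare catechin responses between surgical groups, treating each rat as one replicate.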